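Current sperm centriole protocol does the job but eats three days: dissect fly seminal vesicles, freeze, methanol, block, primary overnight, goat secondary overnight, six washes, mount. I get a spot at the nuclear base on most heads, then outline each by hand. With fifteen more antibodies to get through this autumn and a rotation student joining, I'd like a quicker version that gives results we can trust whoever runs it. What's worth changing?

First, run your current protocol without primary. Many goat and donkey IgG secondaries label the centriolar region of mature fly sperm by themselves, so your spot could be background, even if it overlaps a centriole marker. Switch to alpaca VHH nanobody or chicken IgY secondaries, which seem to avoid this, checking that each alone leaves the nuclear base blank.

Then I'd cut the secondary to one or two hours at room temperature and replace hand outlining with a Fiji macro. The first saves a day, and the second removes much of the variation between people. Keep the freezing and methanol as they are.

On day one, dissect, fix, block for 30 minutes and leave in primary overnight at 4°C. On day two, wash three times for five minutes, add secondary at about 1:500 with DAPI, wash three more times, mount and image. Two hours of primary at room temperature can make this a one-day protocol for strong antibodies, but overnight is safer for untested ones. Before switching, compare old and new timings on one dissection, checking the fraction of positive heads and signal over secondary-only background.

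Have the macro segment nuclei in DAPI, find the centriole near a nuclear tip, and measure a fixed-size region with local background subtracted. Ideally, locate it in another channel with Poc1B-GFP, which persists in mature sperm. That way, dim or absent test signals still get measured. If you need length or area, use one thresholding rule throughout. Check it against about 50 heads you've already outlined, and save overlays for blind review. Sparse spreads help a lot, because overlapping heads are hard to segment.

Screen the antibodies in batches of four or five at two dilutions, say 1:100 and 1:500. Include a validated positive control and a secondary-only control for each host species, on separate slides. IgG primaries might stick too, so add matched nonimmune IgG and confirm hits with a tagged protein or sperm lacking the target. Judge background on mature sperm, since earlier stages can look clean. Leave some testis attached, because many centriole proteins are lost as sperm mature, and staining in younger cells helps distinguish that from a failed antibody.

Give the student a one-page protocol with fixed imaging settings for each antibody, aiming for about 30 heads from each of five males when quantifying. Have both of you independently stain and score one shared batch before dividing up the rest.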